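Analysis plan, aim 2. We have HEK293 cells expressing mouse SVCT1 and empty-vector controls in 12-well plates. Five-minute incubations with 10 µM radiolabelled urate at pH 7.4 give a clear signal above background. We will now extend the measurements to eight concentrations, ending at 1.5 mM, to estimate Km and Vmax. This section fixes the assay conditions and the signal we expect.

The series will run at pH 10, because millimolar urate dissolves poorly at neutrality. We expect roughly 100% of neutral uptake. Discounting for dianion formation and alkaline stress would underestimate five-minute SVCT1 activity about twofold or more.

Because supporting evidence is limited, we will first compare mock-subtracted clearance of 10 µM urate at pH 7.4 and pH 10 (20 mM CAPS, sodium matched), reporting the ratio with its confidence interval. A ratio near one with intact cells permits the series, whose constants will be labelled as pH 10 values. Otherwise, we will report neutral clearance at soluble concentrations.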